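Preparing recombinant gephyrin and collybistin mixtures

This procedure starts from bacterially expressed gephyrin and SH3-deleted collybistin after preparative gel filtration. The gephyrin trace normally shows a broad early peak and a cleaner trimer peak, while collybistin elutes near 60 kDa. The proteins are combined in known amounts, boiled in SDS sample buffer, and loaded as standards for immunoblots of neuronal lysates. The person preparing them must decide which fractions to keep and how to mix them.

1. Pool the clean gephyrin trimer peak as usual. The choice of peak is critical when building a native complex, since SH3-deleted collybistin stays with gephyrin on a column only if higher oligomers or brain lipids are supplied. These standards are boiled in SDS, so nothing has to assemble and purity decides the choice.

2. Pool the main collybistin peak and inspect both pools on a stained gel. Contaminants and fragments add to the measured protein concentration and would bias the calibration.

3. Measure each stock separately at 280 nm, using its own extinction coefficient. A single reading after mixing cannot distinguish the two contributions.

4. Combine the stocks in ordinary buffer, add reducing sample buffer, and heat. No lipid or binding incubation is needed, because each protein is detected as a separate denatured band.

5. Load a dilution series on the same gel as the lysates. Transfer varies between blots, and the unknowns must fall within the linear range of the standards.

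6. Freeze the remainder in single-use aliquots so that later blots share one reference.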